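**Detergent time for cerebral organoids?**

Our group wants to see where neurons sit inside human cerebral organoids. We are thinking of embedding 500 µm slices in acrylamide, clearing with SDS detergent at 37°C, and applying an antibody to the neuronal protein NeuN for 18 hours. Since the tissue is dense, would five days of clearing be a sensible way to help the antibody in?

**Best answer**

Try two days first. In similarly processed mouse cortex, overnight NeuN staining loses depth between the second and third clearing days, and human Alzheimer's brain also stains worse with longer clearing. Should organoids share this behavior, five days could make a neuron-rich core look empty.

Findings differ among labs, so compare matched slices cleared for one, two, three and five days. Stain and image them identically, measuring both background-corrected brightness and the depth where it halves. Keep five only if it is no worse. Otherwise, choose the best shorter time with a visible core.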